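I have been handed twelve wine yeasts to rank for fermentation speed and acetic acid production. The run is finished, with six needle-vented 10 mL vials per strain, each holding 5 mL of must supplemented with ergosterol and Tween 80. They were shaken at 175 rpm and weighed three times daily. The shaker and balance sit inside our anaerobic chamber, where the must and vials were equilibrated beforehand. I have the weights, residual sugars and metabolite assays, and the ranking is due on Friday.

A few millilitres of must have a lot of surface for their volume, so shaking under air can supply enough oxygen to change yeast metabolism. That is the likely reason shaken vials replicate less well than a still 5 mL fill. On an open bench, I would expect shaking to reduce acetic acid at 5 mL, yet send it and acetaldehyde well beyond wine values at 3 mL. Average CO2 curves resembling a bigger shaken fermenter's would not reassure me.

These vials, though, spent the whole run in the chamber, weighings included. There was no oxygen to mix in, so I have no reason to repeat them unshaken.

I will analyse them normally. I will divide mass loss by must volume and take the time from 2 g/L of CO2 to 80% of the theoretical yield, that yield being 0.482 times initial sugar. Then I will compare mean acetic acid among vials with under 1.5 g/L sugar left.

Experience with agitation varies between labs anyway, so I will check each strain's replicate spread as I always do, and label the ranking as anaerobic.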